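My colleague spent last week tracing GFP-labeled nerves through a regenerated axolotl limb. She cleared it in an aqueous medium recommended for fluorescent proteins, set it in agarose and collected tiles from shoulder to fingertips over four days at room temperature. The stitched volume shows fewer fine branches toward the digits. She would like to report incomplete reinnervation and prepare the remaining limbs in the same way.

The digits were scanned last, after their GFP had spent days fading, so dim branches may have escaped detection. She should reimage the first shoulder tile before interpreting the gradient.

For the remaining limbs, she should include 1% (w/w) EDTP, sold as Quadrol, in the index-matching medium, mounting gel and chamber liquid. It strengthens the GFP signal and partly protects it against light and storage, although gentle illumination remains necessary. Because multiday protection is poorly quantified, she should first follow treated and untreated neighboring sections for four days and compare their proportional losses.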